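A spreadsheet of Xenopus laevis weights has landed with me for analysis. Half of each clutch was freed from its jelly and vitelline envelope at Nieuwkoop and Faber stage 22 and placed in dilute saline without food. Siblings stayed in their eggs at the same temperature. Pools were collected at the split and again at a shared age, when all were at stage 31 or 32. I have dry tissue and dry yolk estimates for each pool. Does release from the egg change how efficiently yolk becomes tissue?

Stage 32 is the detail that counts, because these animals were still tailbud embryos when the last sample was taken. The Xenopus mouth does not open until about stage 40, and feeding starts around stage 45.

With older larvae, I would worry that the freed group had picked up microbes or debris unavailable to their enclosed siblings, adding mass that I might attribute to yolk. Here, no animal had a functional mouth or gut at any point. Yolk was the only food, so I can use the whole interval and do the standard analysis.

First, I will express each pool's masses per embryo, so that pools of different sizes are comparable. I will match each final sample to the starting sample from its own clutch, since females differ in how much yolk they put into an egg.

Second, I will subtract starting dry tissue from final dry tissue to get the gain, and final dry yolk from starting dry yolk to get the loss. Working in dry mass keeps water uptake from counting as growth.

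Third, I will divide gain by loss for every clutch and treatment. I will also divide yolk loss by the elapsed time, because using yolk faster and using it more efficiently are different outcomes.

Fourth, I will take the difference between freed and enclosed siblings within each clutch and estimate its mean and confidence interval, treating clutches as the replicates. I will show the gains and losses beside the ratios, since a small yolk loss makes a ratio noisy.

If the freed embryos gained clearly more tissue per unit of yolk, I will report more efficient yolk conversion over these stages. If the interval spans zero, I will say that no difference was detected and give the range the data allow.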